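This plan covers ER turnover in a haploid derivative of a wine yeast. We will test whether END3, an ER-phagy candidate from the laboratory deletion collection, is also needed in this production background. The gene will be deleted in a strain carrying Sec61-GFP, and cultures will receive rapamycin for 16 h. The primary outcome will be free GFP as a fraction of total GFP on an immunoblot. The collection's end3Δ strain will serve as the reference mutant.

The primary outcome will be used only if the new knockouts survive treatment. In S288c-derived yeast, fresh end3Δ cells are far more damaged by 16 h in rapamycin than the collection strain, and dead cells prevent analysis. That contrast rests on unquantified comparisons with one collection strain, which probably carries a suppressor. Wine yeast may or may not behave alike, so we will run a pilot.

1. We will confirm by PCR that the collection strain lacks END3, and discard it if the gene remains.
2. We will compare high-temperature growth of that strain, both parents and two independent fresh knockouts in each background. Sensitive remakes beside a resistant collection strain will mark the latter as unrepresentative, and planning will follow the remakes.
3. We will count dead cells after 3 and 16 h in 200 ng/mL rapamycin. The 16 h count in the fresh wine knockouts determines the assay, and will precede any degron construction.
4. If they die, we will build a strain with auxin degrons on both End3 and Pan1. Cells will receive 250 μM IAA for 90 min and then rapamycin, and Atg40-Atg11 colocalization will be scored at 3 h. Controls will be vehicle, pre-rapamycin samples and IAA-treated wild type.

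We will accept the short assay only if colocalization rises in the controls and the depleted cells remain alive. Joint depletion prevents the rise in laboratory yeast. The same result here would implicate End3 and Pan1 together at an early step, whereas a normal rise would leave a later block possible. Any supporting degradation data will come from myo5Δ, subject to the same survival count, and will be interpreted as testing the pathway without testing END3 itself.

If the fresh wine knockouts survive 16 h, Sec61-GFP cleavage remains the primary outcome. Otherwise, colocalization at 3 h after acute depletion replaces it.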